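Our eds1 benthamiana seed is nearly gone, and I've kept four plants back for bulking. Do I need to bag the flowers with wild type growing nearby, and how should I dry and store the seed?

Yes, I'd bag them. N. benthamiana mostly self-pollinates and crossing indoors is uncommon, but it's cheap insurance for your last stock.

1. Remove any open flowers and existing capsules, then cover the flowering shoots with breathable mesh or perforated bags. Tap them every few days to help selfing, and keep the bags dry.
2. Collect capsules as they turn brown and start to split, roughly three to four weeks after flowering. Keep each plant's seed separate, and handle wild type on another day, since stray seed is an easier way to contaminate a line than pollen.
3. Dry them in paper envelopes at room temperature for one to two weeks, sieve out the chaff, then give the seed another week over silica gel. Tape the envelope corners, as the seed leaks out.
4. Store it in labelled tubes in an airtight box with silica gel at 4 °C, where it should last for years. Keep a well-dried backup at −20 °C, and let containers warm before opening to avoid condensation.

Genotype all four parents now, and hold on to the remaining old seed until the new batch has germinated. Fresh seed can be somewhat dormant, so if it's slow, give it another month of dry storage at room temperature and test again.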